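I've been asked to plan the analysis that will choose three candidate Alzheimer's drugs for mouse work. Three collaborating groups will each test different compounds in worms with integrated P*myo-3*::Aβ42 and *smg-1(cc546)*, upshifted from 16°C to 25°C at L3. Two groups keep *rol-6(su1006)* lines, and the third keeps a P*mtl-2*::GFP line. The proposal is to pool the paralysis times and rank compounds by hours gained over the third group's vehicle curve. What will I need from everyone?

The shared baseline is the first thing to fix. Rollers paralyze later than intestinal GFP strains with the same Aβ construct. Support for this goes no further than anecdote, but the lag would be credited to every compound tested in Rollers, and we could spend our mice on inactive drugs. I have no dependable number of hours to subtract, so the design has to handle it.

1. I'll ask each group to run vehicle controls in its own strain, alongside the treated plates, in repeated assays. Each effect will be the treated median paralysis time minus the vehicle median from that run. This matches both marker and array, and it matters more than anything else here.

2. Before pooling, I'll have one group score all three untreated lines side by side. That is much cheaper than rebuilding strains.

3. I'll request immunoblots of those lines 24 hours after upshift, with 20 μg per lane, probed with 6E10. We'll sum each entire lane and normalize to total protein. Even the two Roller lines need this, since separate integrations differ in copy number and position. Similar signals would argue against an expression difference at that hour, although one line could still have induced more slowly.

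4. If the lines show no timing gap at similar Aβ levels, the marker probably matters little in them, and we can keep all three. If a gap follows Aβ levels, we'll choose lines matched for expression and marker. If the Rollers trail at equal expression, no Roller result gets compared with a GFP baseline.

5. I'll have the leading compounds retested together in one strain, and then against vehicle in an independent line with the other marker, looking for an effect in the same direction.

The mouse slots will go to the compounds with the largest repeatable delays over their own controls, provided that they help under both markers.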